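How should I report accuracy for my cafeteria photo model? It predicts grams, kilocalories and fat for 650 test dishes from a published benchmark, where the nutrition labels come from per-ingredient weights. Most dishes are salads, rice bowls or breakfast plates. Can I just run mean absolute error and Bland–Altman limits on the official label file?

Doing only that could charge the dataset's recording mistakes to your model. A few enormous ingredient weights can inflate mean absolute error and stretch the limits severalfold.

First screen the labels for impossible servings, implausible ingredient portions and sums that disagree with totals. View the flagged photos, fix only independently evident mistakes, and recompute mass and nutrients. Keep real large dishes and exclude irreparable records.

Then report mean(|d|) and mean(d) ± 1.96 × SD(d), where d is prediction minus label, against both official and corrected labels, counting every fix and exclusion.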